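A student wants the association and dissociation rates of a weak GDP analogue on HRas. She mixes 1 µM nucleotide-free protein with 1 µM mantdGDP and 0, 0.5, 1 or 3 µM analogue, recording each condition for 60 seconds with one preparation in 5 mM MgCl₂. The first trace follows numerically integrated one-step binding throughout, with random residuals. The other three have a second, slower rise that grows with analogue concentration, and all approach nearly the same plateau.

**1. When would it be wrong to assign the slower rise entirely to analogue release?**

It would be wrong if the protein produced a slow phase by itself. Some nucleotide-free Ras preparations behave as though part of the protein must slowly convert before binding. The sign is a rise beyond the normal hyperbolic tail when only probe is present.

**2. Does that concern apply to her preparation?**

It does not. Her zero-analogue trace covers the same 60 seconds and is fully described by one-step binding. She can read the extra phase as analogue dissociating and being replaced by probe, and she needs no additional protein state.

**3. How should she obtain the rates?**

She should numerically fit all four traces together to R + M ⇌ RM and R + C ⇌ RC, where R is HRas, M is probe and C is analogue. The signal is offset + scale × [RM]. With the probe's off-rate fixed near 10⁻⁴ s⁻¹ and the other constants shared, the fit gives kon,C and koff,C, and Kd = koff,C/kon,C.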